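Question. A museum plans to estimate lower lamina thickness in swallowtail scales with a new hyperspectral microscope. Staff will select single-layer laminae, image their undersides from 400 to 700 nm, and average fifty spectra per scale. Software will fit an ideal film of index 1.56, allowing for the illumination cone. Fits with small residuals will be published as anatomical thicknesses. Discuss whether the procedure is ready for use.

Model answer. The only test of accuracy is how well a model fits the data from which it draws its estimate. If a real object behaves like an ideal one of different dimensions, that test is passed with the wrong answer. Averaging reduces noise but leaves the bias intact.

Here the fitted quantity is thickness, and the likely risk is a catalogue of precise overestimates.

In nymphalids, reflectance maxima and minima can be displaced 40–80 nm to the red of predictions from cross-sections, so spectra suggest laminae 20–25 nm thicker than sections do. The displacement has no known cause. A 5° tilt hides only about 1 nm, and subtracting metal coating widens the gap. Evidence from other laboratories is mixed, and both the family and the instrument differ here, so these figures are only a starting estimate.

The procedure first needs calibration. Staff should obtain spectra and edge-on sections from the same scales across several thicknesses, fit a single thickness offset, and test it on independent specimens. Erratic offsets or mismatched spectral shapes should be investigated before publication.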